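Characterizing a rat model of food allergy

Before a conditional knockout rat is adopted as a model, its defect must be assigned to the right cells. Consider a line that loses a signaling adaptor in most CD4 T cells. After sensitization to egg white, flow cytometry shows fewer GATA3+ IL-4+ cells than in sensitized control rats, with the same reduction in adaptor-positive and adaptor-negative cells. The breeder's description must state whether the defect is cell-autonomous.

Cells that induce one another through a shared cytokine can fail together. An intact minority may therefore lack sufficient IL-4, and matching phenotypes cannot exclude autonomy. Support for this comes from limited mouse work, so test it directly in rats.

Reconstitute irradiated hosts with equal amounts of mutant and wild-type marrow, marking both donors distinctly from the host. After reconstitution, sensitize and compare donor Th2 frequencies within each rat. Call the defect autonomous if mutant cells remain impaired while wild-type cells respond strongly. Should neither respond, increase the wild-type share.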